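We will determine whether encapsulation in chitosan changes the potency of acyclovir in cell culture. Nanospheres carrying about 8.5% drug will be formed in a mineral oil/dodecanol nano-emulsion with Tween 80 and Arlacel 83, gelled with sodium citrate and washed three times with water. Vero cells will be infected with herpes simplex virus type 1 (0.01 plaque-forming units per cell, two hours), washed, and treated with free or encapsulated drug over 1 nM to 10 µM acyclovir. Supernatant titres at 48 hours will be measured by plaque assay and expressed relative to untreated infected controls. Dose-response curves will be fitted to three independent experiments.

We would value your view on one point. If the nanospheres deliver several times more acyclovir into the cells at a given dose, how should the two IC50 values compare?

Acyclovir must enter the cell and be phosphorylated by viral thymidine kinase. That enzyme is far from saturated at inhibitory doses, so more cytosolic drug should give more active triphosphate.

I would first consider what else the carrier does. Chitosan can bind virions and cell surfaces, and residual Tween, Arlacel, dodecanol or oil could disturb membranes, including the viral envelope. At 8.5% loading, however, your top dose of 10 µM is 2.25 µg/mL drug in about 26 µg/mL particles. Near a rough free-drug IC50 of 0.1 to 1 µM, you have only 0.3 to 3 µg/mL particles, with residues a fraction of that. This is unlikely to halve virus yield, especially when added after adsorption, and carryover is diluted further in the plaque assay. Blank particles with a viability readout would confirm it.

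The water washes could also leach acyclovir, making the nominal dose too high. Cancelling the advantage would require losing most of the payload unnoticed, which cannot happen at this step if the 8.5% is measured on washed particles.

You should therefore expect a lower IC50 for encapsulated acyclovir, by roughly the factor by which it raises available intracellular drug. Threefold greater delivery would give about one third of the free-drug IC50, with both expressed as acyclovir concentration. The shift would be somewhat smaller if part of the drug stays particle-bound during the 48 hours, but the curve should still move to the left.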